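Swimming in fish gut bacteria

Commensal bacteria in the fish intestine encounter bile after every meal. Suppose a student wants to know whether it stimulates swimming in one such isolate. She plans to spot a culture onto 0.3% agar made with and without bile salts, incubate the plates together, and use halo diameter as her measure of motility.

Even 0.1% bile salts can soften 0.3% LB agar and widen halos, so her medium needs checking. Diameter alone cannot distinguish a weaker gel from surface wetting or altered swimming.

She should first measure how far identical small beads sink in a fixed time in both uninoculated gels at incubation temperature. If the depths agree, her recipes can stand. If the bile gel is softer, she should try adding agar until it matches, then run control, unadjusted and matched plates. Extra spread that survives matching calls for growth and swimming measurements. If it vanishes, she should conclude that softening was the likely cause.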